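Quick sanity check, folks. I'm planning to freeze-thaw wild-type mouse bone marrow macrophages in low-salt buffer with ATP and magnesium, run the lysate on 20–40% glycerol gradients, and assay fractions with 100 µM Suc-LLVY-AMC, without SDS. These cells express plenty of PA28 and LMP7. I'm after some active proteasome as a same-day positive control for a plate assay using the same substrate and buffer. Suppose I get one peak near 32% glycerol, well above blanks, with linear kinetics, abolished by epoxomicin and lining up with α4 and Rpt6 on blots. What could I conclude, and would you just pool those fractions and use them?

Leaving out SDS is the usual way to favour 26S activity, because free 20S particles have mostly closed gates and the 19S cap opens them. Reading that activity as purely 26S works when the 19S is the only important gate opener around. Your macrophages have plenty of PA28, which also stimulates peptide hydrolysis and tends to stay attached in low salt. A peak containing α4 and Rpt6 could therefore include hybrids with a 19S at one end and PA28 at the other, and perhaps some overlapping PA28–20S. Likewise, LMP7 and constitutive β5 both cleave LLVY and are both inhibited by epoxomicin, so you cannot apportion the signal between them.

Those ambiguities would matter if you wanted to measure 26S abundance or claim degradation of ubiquitinated proteins. But your control only has to show that the plate assay detects proteasomal cleavage of this substrate in this buffer, and every one of those particles can do that job.

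Could it be another protease altogether? Calpains and some lysosomal enzymes can cleave LLVY, and macrophages are rich in proteases. However, fast sedimentation, comigration with proteasome subunits and complete inhibition by epoxomicin together leave no credible case for them. Free AMC or fluorescent material in the fractions would not give a steadily rising, inhibitor-sensitive signal either.

As for transferring the material to the plate, glycerol can affect the rate, but you will already have measured good activity with that glycerol carried over from the fractions. Pooling neighbours changes little. ATP, magnesium and glycerol all help preserve the complexes, and same-day use avoids the storage problem. Even a modest loss of activity would leave a signal well above blanks, which is all you need.

You could conclude that you have active proteasomes with chymotrypsin-like activity, probably largely 19S-capped, with the exact composition unresolved. I would pool those fractions and use them.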